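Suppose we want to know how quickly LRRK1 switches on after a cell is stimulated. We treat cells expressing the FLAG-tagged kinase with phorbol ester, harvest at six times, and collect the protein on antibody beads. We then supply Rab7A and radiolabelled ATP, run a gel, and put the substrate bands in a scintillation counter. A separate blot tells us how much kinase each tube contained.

Now, the counter can only report whatever activity survived your lysis. Most of you would reach for 1% Triton X-100, as people do for LRRK2. With LRRK1, that gives you plenty of protein with little activity. Can you fix it by dividing the counts by the kinase band? You cannot, because the blot detects the protein whether it works or not.

So lyse on ice in 0.3% CHAPS, or in the more expensive 1% digitonin, and leave Triton out of every wash. You recover a similar amount of kinase, and it behaves more like recombinant enzyme. Perhaps Triton breaks up an active multimer, but that idea is untested.

Even the size of the loss is poorly established. Before your time course, lyse matched dishes in each detergent, subtract the counts from a kinase-inactive control, and compare counts per unit of LRRK1 with a recombinant standard.

Finally, let the readout decide. If you only want to blot the cell's own phospho-Rab7A, Triton serves well, whereas the gentler detergents bring out about half as much.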